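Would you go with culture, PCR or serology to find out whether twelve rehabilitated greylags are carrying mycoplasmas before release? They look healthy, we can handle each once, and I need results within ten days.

I'd use PCR. It detects current carriage and usually takes a few working days. Culture can take three weeks and misses fastidious strains, while routine serology targets chicken and turkey mycoplasmas and is poorly validated in geese.

Take two swabs from each bird, one from the cloaca and one from the choanal cleft and throat. The cloacal swab matters most for carriage, since goose mycoplasmas mainly live in the cloaca and genital tract, so go 1 to 2 cm in and rotate gently against the wall. The throat swab covers respiratory species such as M. gallisepticum. Use flocked swabs with plastic shafts, change gloves between birds, and send them chilled overnight, dry or in the lab's preferred medium. Take duplicates and freeze them so that a retest needs no second handling. Mention any recent antibiotics, which can cause false negatives.

Ring the lab first to confirm turnaround and ask for a Mycoplasma genus PCR with an internal control, because its default poultry test may cover only M. gallisepticum and M. synoviae. Have the birds tested individually, with positives identified by species PCR or sequencing. Add culture only if you need an isolate for susceptibility testing, in which case you'll need a fresh swab in mycoplasma transport medium.

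Agree with your vet beforehand what a positive will mean. Healthy geese, including wild ones, commonly carry mycoplasmas in the cloaca, so a genus positive alone needn't prevent release, whereas M. gallisepticum would warrant holding the group for advice, particularly if they share housing.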